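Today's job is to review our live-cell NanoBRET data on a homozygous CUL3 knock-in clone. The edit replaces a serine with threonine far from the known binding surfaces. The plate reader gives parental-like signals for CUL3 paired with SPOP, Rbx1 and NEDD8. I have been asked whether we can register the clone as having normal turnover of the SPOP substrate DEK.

All three pairs report assembly. Even a subtle scaffold change might loosen SPOP's grip on DEK without disturbing them, although evidence for such defects is sparse. I will add a SPOP–DEK pair in edited and parental cells, matching reporter expression and briefly blocking the proteasome to equalize DEK. I will also deplete CUL3 and SPOP separately, without the inhibitor, and measure endogenous DEK. Weaker binding, together with a rise confined to parental cells despite effective depletion, would point to an assembled but ineffective ligase. I will register the clone once I have both answers.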